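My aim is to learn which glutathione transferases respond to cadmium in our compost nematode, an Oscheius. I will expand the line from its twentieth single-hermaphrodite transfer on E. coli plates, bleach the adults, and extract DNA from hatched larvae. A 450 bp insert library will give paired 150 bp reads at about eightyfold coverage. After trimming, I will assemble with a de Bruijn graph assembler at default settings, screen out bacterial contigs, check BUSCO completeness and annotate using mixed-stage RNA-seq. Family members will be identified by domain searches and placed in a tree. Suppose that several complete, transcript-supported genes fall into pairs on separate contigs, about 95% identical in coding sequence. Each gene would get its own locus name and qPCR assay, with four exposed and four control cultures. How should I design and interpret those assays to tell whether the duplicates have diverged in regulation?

Pairs on separate contigs could be alleles that the assembler failed to merge, but twenty generations of selfing should leave about a millionth of the starting heterozygosity. A balanced region might survive, though that is an unlikely explanation for several pairs. Bleaching, contig screening and transcript support also make a bacterial origin implausible. I am comfortable naming these as separate loci.

At 95% identity I have roughly thirty differences across a typical transferase coding sequence, probably enough for selective primers. My concern is how that selectivity holds when one transcript vastly outnumbers the other. If an assay detects the wrong copy at 1% efficiency and cadmium drives that copy to a hundredfold excess, half my signal is false. An unresponsive gene could then appear to follow its partner, hiding the divergence I am looking for. A single melt peak would not reassure me, since the products may melt alike.

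Exposure also limits what I can conclude. Very strong or prolonged cadmium treatment could push two differently sensitive promoters to their maximum, while too little would move neither. That makes matching responses specific to my conditions, but it would not undermine a clear difference, so I see no need for a dose series yet.

I will keep four exposed and four control cultures, placing the primers' 3′ ends on distinguishing bases. Before using them, I will measure efficiency on each cloned target, alone and with up to a thousandfold excess of its partner, and redesign any assay that shifts at the ratios my samples reach. Stable reference genes will show which copies respond, while the divergence test will compare each culture's log ratio of the two copies between treatments, corrected for the number of pairs. A shifted ratio supports diverged regulation of transcript abundance. One copy reaching significance while the other misses it does not.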